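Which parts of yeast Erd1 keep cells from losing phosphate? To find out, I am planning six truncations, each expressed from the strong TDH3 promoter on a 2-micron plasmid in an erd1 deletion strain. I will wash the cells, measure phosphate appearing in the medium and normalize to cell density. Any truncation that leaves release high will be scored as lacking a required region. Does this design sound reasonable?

Your map could mark dispensable regions as required. Overexpressing intact ERD1 increases phosphate release even from wild-type yeast, so with that vector a high reading could come from either a dead fragment or too much of a working one.

Good growth would not resolve it. In Arabidopsis, strongly expressed ERD1A rescues the knockout's growth while release stays at least as high as in the knockout. Native-promoter expression corrects release in that plant, and it is the sensible choice for yeast too, with your full-length control confirming that it works in your strain.

Put full-length ERD1 and every truncation behind the ERD1 promoter, preferably as single integrated copies. First check that the full-length version brings release down to the parental level. Then assay the truncations beside it, the parent and the deletion strain carrying empty vector. Verify that any failing fragment actually accumulates.

Keep the TDH3 plasmids for a separate overexpression experiment, and assign required regions only from the native-promoter series.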